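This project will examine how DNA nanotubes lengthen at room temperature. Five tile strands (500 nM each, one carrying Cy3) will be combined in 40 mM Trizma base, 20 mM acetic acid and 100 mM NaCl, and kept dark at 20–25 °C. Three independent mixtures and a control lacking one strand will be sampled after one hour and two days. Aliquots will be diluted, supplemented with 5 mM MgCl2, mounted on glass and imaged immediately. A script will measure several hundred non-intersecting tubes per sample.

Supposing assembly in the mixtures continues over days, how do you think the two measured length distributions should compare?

Tube length depends on how many tubes nucleate and how much material each subsequently gains. In 100 mM NaCl without magnesium, electrostatic screening is modest and tile contacts are relatively reversible, allowing incorrect contacts to release at room temperature. If assembly continues for days, existing tubes can lengthen by adding tiles, by joining end to end, or by taking up material released from less stable tubes. Late nucleation may keep supplying short tubes, but should decline faster than elongation as free tiles are depleted.

The magnesium added for mounting could promote growth or joining, since it strengthens tile contacts. To erase the comparison, however, it would have to produce in minutes roughly the lengthening that otherwise takes two days. The aliquots are diluted first, which slows both tile addition and encounters between ends, and adsorption to glass further restricts joining. With immediate imaging, a small shift is plausible, perhaps larger in the one-hour sample because more free tiles remain, but convergence of the distributions is unlikely.

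Measuring only non-intersecting tubes introduces another bias, because long tubes cross others more often and are preferentially excluded. This would trim the upper tail, especially at two days. It would hide the change only in fields so crowded that most long tubes were rejected, which is readily seen in the images and remedied by further dilution.

The two-day distribution should therefore be shifted towards longer tubes, with a higher mean and median, a broader spread and a more extended tail. The one-hour distribution should be concentrated at shorter lengths, although the two will overlap because some short tubes persist. The measured increase may somewhat understate the true one, and the control lacking one strand should show essentially no tubes at either time.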